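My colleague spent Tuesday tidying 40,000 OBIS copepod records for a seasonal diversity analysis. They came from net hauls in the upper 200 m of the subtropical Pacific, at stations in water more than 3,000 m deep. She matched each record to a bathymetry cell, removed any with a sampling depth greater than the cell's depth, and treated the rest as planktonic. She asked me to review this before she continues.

Kilometres of water separate these nets from the bottom. Pixel filtering can discard about half the depth-bearing records in pooled shelf data, even when a coarse contour check rejects almost none, so those checks normally need separate reporting. The suspected cause is sampling close to the seabed, where small errors matter. That cause is absent here, since ordinary grid errors cannot bridge such a gap. Her filter is appropriate, and she should proceed. Losses vary between collections, so she should confirm that her removal count is near zero.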